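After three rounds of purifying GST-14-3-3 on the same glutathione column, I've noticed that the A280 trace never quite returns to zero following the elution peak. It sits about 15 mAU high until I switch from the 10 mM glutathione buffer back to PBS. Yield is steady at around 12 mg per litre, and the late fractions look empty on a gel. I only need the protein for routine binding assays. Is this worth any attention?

No, this sounds harmless. The offset is almost certainly the elution buffer itself, since glutathione solutions absorb slightly at 280 nm, more so as they oxidise. A baseline that drops on returning to PBS, empty late fractions and a steady yield all fit that explanation.

If you'd like to confirm it, run elution buffer through the system with the column bypassed and look for the same 15 mAU step. Making the buffer fresh and adjusting it to pH 8 keeps the offset small.

Carry on as you are, blanking any A280 concentration readings against the matching buffer. If your binding assays involve capture on glutathione beads or plates, dialyse or desalt the protein first, because the free glutathione will compete.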